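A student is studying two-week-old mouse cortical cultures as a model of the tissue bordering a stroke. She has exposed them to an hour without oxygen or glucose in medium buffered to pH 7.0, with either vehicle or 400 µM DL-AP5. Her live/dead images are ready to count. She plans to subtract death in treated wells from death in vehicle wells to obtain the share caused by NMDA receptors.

These counts arise as energy-starved cells release glutamate, which both activates NMDA receptors and directly sensitizes acid-sensing ion channel 1a (ASIC1a). Either route can kill. In a simple additive picture, observed protection equals NMDA-dependent death prevented minus ASIC-dependent death added. Her subtraction works only if the second term is zero.

That term can be substantial. Fractional ASIC current is 1/[1 + 10^(n(pH − pH50))], where pH50 is the half-activation point. Several hundred micromolar glutamate moves pH50 from roughly 6.7 to 6.8. With an illustrative Hill coefficient n = 3, current at pH 7.0 almost doubles.

Treatment can feed this term in two ways, and each dictates a step. First, L-AP5 in the racemate potentiates ASIC1a itself, although its effect on survival remains unproven. She should therefore repeat with 50 µM D-AP5. Second, even blockers lacking that action can raise extracellular glutamate during deprivation. She should therefore measure glutamate and run both treatments with and without 100 ng/mL psalmotoxin-1, matching pH within 0.02 units.

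Inhibiting ASIC1a this way suppresses the second term, so protection seen only then points to a concealed NMDA receptor contribution.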